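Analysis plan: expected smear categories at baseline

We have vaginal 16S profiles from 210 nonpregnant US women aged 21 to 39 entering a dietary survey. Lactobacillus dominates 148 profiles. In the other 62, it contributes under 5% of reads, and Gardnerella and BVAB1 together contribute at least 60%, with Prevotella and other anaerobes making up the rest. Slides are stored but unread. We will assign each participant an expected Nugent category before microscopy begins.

Every profile with little Lactobacillus is rich in Gardnerella or BVAB1, whose cell shapes earn Nugent points directly. Translating taxa into morphotypes becomes unreliable when all three are scarce, notably in Enterococcus- or Staphylococcus-dominated communities, which tend to score 0–3 despite a calculated 4–6. This cohort contains no such profiles, so we will use the ordinary translation.

We will predict 0–3 for the 148 Lactobacillus-dominated samples, because plentiful large Gram-positive rods attract few points. We will predict 7–10 for the other 62. In those, depleted lactobacilli contribute up to four points, small Gram-variable or Gram-negative rods up to four, and curved rods up to two.

A reader without access to the sequencing results will then score the slides, using categories of 0–3, 4–6 and 7–10. We will tabulate expected against observed categories, with one entry per woman, and report agreement. Some individual differences are likely, and those slides will receive a second reading. Observed scores will be used in all subsequent analyses.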